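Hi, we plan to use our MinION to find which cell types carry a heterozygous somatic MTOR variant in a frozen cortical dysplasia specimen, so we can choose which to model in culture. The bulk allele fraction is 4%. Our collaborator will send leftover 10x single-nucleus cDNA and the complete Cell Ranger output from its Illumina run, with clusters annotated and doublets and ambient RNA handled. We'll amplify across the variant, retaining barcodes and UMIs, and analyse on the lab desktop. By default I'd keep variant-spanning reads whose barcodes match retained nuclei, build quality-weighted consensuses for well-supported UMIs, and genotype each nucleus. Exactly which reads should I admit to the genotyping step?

A 4% heterozygous allele fraction means about 8% of nuclei carry the variant. MTOR is long and nuclear cDNA is sparse, so I expect most informative nuclei to contribute just one variant-spanning molecule. Each assignment then depends on both the base and its attached barcode being right.

Consensus should handle random nanopore errors, and matching to retained nuclei removes empty droplets and identified doublets. But consensus only establishes that reads share a PCR ancestor. This cDNA has already been amplified as a pool, and I would amplify it again for a rare target. An early chimera can join MTOR sequence to another transcript's barcode and UMI, then grow into a large, unanimous family that passes the default filters. With few true mutant molecules, a handful of these could implicate the wrong cell type, and ambient correction of the count matrix would not remove them.

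The Illumina data give me a record made before the targeted PCR. The Cell Ranger BAM shows where each observed barcode and UMI pair mapped. A pair belonging to another gene is suspect, while one mapping to MTOR corroborates the molecule's origin. That short read need not cover the variant, and intronic alignments should count because much nuclear RNA is unspliced. Pairs absent from the BAM may be real but unsampled. Excluding them costs sensitivity, by an amount I can't estimate without the sequencing saturation, but a false assignment could misdirect months of culture work.

Exchange between two MTOR molecules could still pass, although consensus should suppress late events. A lone reference molecule also cannot establish that a heterozygous nucleus is wild type.

I would therefore admit only variant-spanning reads whose barcode matches a retained nucleus and whose barcode and UMI together match an MTOR molecule, exonic or intronic, in the Illumina BAM, allowing unambiguous error correction. I would build the planned consensuses from those, leaving sparsely covered reference-only nuclei unresolved. Barcode matching alone leaves a real risk of placing the variant in the wrong cells.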